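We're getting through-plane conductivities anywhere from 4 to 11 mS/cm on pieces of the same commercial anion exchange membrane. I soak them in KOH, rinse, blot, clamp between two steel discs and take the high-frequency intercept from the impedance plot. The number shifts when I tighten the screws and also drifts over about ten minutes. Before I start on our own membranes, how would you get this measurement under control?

I'd first fix the clamping pressure and keep the membrane fully wet, then practise on the chloride form, which removes carbon dioxide from the problem. There are three likely contributors.

- Contact resistance best explains the screw sensitivity. A 50 µm membrane at 10 mS/cm over 1 cm² is only 0.5 ohm, so contacts and leads can rival it. Polish the discs, or use gold-coated ones, and apply a fixed load with a spring, weight or torque screwdriver. Increase it until resistance levels off, then always use that setting. Subtract the shorted-cell resistance.

- Drying can raise resistance within minutes of blotting. Assemble wet and measure immersed in deionised water at a controlled temperature, since conductivity changes by about 2% per degree.

- The ions change during handling. Hydroxide picks up carbon dioxide within minutes and conductivity can fall severalfold, while leftover KOH inflates it. Rinse until the wash conductivity stays near that of fresh water, and use nitrogen-purged water and a closed cell for hydroxide work.

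To separate these, soak pieces in 1 M NaCl for 24 hours with two changes, rinse thoroughly, and record spectra for 15 minutes at fixed load, both blotted and immersed. Drift only when blotted points to drying. Drift when immersed suggests clamp settling or temperature. If immersed chloride pieces are steady but hydroxide pieces drift, it is carbonation.

Next, measure stacks of one to four layers and plot resistance against total wet thickness. Conductivity is one divided by the product of slope and electrode area. This removes the fixed cell resistance, although contacts between layers still contribute. Keep leads short and fixed, because their inductance shifts the intercept.

Aim for three pieces agreeing within about 10%, and compare with the datasheet for the same ion and temperature. If scatter persists, use a two-compartment cell in 0.5 M NaCl, measuring with and without the membrane. Four-electrode in-plane measurement is easier still, but can differ from the through-plane value.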